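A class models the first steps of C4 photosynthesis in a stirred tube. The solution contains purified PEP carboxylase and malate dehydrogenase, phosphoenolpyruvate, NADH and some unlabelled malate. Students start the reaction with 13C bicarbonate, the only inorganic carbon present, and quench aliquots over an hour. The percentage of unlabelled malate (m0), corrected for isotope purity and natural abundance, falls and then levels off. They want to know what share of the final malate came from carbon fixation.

Take 100 minus the plateau m0. In an intact leaf, this would be only an upper bound on photosynthetic malate, because other malate can acquire label slowly. There, you would regress malate m0 on aspartate m0 over the first 20 s and take 100 minus the intercept, comparing both estimates because results vary between laboratories. This tube, however, holds two purified enzymes and has one route to labelled malate. Every labelled molecule came from the fixation being measured, so the plateau gives the share directly.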